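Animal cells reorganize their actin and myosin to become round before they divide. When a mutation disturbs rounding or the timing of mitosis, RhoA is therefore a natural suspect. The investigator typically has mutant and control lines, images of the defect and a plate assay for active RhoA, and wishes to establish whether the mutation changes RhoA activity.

The essential step is to compare genotypes within synchronized fractions, particularly G2. An ordinary lysate averages over the cycle, so a twofold increase in one fifth of the cells appears as only about 1.2-fold.

Three conditions are grown in constant serum to the same subconfluent density. One receives vehicle. Another is arrested at G1/S by 2 mM thymidine for 16–18 hours, an 8–9 hour release, and a repeat block. The last is arrested in G2 by roughly 9 µM RO-3306 for 16–20 hours. A pilot should establish survival and comparable enrichment by DNA content.

All are lysed together on ice, without a release interval in which the genotypes could drift apart. Equal protein is assayed in three or more independent experiments. Cyclins E and B1 confirm phase, while phospho-histone H3 and cleaved caspase 3 expose mitotic and dying cells. Total RhoA and relative myosin phosphorylation are measured alongside.

The affected phase is not established for most systems, and arrest can disturb signaling. Rescue by ROCK inhibition should therefore be checked in unsynchronized cells.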